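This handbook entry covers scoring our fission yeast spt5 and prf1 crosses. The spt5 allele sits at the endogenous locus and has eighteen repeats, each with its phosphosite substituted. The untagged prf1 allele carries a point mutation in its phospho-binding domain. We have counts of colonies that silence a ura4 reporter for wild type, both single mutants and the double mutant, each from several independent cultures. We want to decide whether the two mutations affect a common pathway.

These counts arise from all the changes a strain carries. When a phosphosite allele is built on a shortened array, the lost repeats are an extra mutation that can create synergy. Our allele has eighteen repeats, the native number, so the ordinary four-genotype analysis applies.

1. Calculate the silenced fraction for each culture, because independent cultures are the biological replicates.
2. Confirm that wild-type silencing is negligible, because the next step assumes this.
3. From the single-mutant fractions a and b, calculate a + b − ab for independence and max(a, b) for epistasis. Independent defects give two chances of silencing, whereas breaking one pathway twice adds little.
4. Compare the double mutant with both predictions and report uncertainty across cultures. At low frequencies, the data may fit both.
5. Read epistasis as support for a shared pathway, especially alongside binding evidence. A double mutant at or above the independence prediction makes separate contributions more plausible, although partial-function alleles in one pathway can also synergize.

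Record the assignment from the strains already in hand.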